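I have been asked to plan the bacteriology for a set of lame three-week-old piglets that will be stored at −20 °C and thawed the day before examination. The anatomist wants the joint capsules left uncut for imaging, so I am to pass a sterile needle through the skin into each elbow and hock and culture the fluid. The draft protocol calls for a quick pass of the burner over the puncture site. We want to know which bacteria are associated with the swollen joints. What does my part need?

Joint cultures taken through the flamed skin of thawed suckling piglets are mixed more often than not. With an incision and a swab, about two thirds grow mixed flora after flaming alone, and putting 70% alcohol on first cuts that by about half. Probably the alcohol removes skin organisms that survive the heat, although practice at sampling may explain part of the gain.

My needle has to cross the same skin, and I cannot assume that a smaller hole will protect me. The figures apply to swabs, so I will take the same preparation as my starting point and check how it does with aspirates.

1. I will apply 70% alcohol over the puncture site and move the bottle well away from the burner.
2. I will flame the site for 2–4 seconds and avoid touching it afterwards.
3. I will enter each joint with a new sterile needle and syringe, draw the fluid and send it for culture.
4. I will record whether each culture is pure or mixed, and whether growth is sparse, moderate or profuse.
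5. Once imaging is finished, I will ask for the joints to be opened and the synovium taken for histology.

I need that last step because growth alone will not show arthritis. In piglets like these, more than half of normal-looking joints yield bacteria on swabbing. Staphylococcus hyicus is almost as common in them as in diseased joints, so I will give it weight when it grows pure, in at least moderate amounts, from a joint with lesions.

Swabs remain mixed nearly a third of the time even with both treatments, which gives me a rough yardstick. If my mixed share stays well above that, I will swab the prepared skin just before puncture to look for survivors. I am changing the draft to put 70% alcohol before the flame.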